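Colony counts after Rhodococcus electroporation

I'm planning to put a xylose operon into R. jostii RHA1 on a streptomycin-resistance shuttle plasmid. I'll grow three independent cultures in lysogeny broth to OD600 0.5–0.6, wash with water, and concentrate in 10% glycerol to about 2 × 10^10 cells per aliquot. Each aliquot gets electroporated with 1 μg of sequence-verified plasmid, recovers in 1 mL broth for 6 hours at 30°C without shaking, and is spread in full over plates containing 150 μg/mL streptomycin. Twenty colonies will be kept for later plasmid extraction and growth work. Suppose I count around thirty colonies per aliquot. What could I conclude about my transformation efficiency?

Let's ask what counting colonies per microgram assumes. With competent E. coli and the usual markers, transformants vastly outnumber resistant mutants, so nearly every colony represents plasmid uptake. Here we have a harder organism to transform, an enormous inoculum and very few colonies, so we need to size the mutant background.

With kanamycin, ribosomal resistance would be difficult to acquire because RHA1 has several rRNA operons, and sensitive copies mask a mutated one. Streptomycin is different. One substitution in the single-copy rpsL gene can give resistance well above 150 μg/mL. At a rough mutant frequency of 10^-10 to 10^-8, our 2 × 10^10 cells would contain about 2 to 200 resistant cells before we add any DNA. The pulse will kill some, but survivors can multiply during recovery, and we plate everything. Thirty colonies sits comfortably within that background. Similar counts from three cultures would not settle it, because each generates its own mutants.

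So we cannot report 30 transformants per microgram. That is only an approximate ceiling on the recovered efficiency, and many or all of the colonies could be plasmid-free mutants. We should pulse, recover and plate an equal no-DNA aliquot from each culture, then screen the twenty saved colonies after restreaking by plasmid-specific PCR, confirming positives by plasmid extraction or rescue into E. coli before any xylose growth work. Our efficiency is then the colony count multiplied by the confirmed fraction, per microgram. If few are positive, we should improve competence or switch markers.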